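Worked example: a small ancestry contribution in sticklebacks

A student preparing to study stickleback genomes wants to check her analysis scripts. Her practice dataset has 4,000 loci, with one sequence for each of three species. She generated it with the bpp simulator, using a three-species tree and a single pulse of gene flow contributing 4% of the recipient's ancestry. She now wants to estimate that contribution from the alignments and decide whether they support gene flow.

The ordinary three-species fit is correct here. In real data with one sequence per species, support for a few percent of introgression can change when species are added or other exchanges are modelled. Such data call for varying both, including a run with every species. These alignments, however, were simulated from exactly three species and one event. No lineage or exchange has been omitted, and the fitted model can match the process that made the data.

The student should therefore fix the known tree, specify the known event, and place a uniform prior on the introgression probability φ. After confirming that independent chains agree, she compares the posterior interval with 0.04. She then computes the Bayes factor B ≈ ε/Posterior(φ<ε) at ε=0.01 and ε=0.001, reading values above 100 as support and values of 0.01 or less as rejection.

An inconclusive value may simply reflect low power, which replicate simulations can measure. Success checks her scripts under this model, but does not validate a three-species analysis of wild fish.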